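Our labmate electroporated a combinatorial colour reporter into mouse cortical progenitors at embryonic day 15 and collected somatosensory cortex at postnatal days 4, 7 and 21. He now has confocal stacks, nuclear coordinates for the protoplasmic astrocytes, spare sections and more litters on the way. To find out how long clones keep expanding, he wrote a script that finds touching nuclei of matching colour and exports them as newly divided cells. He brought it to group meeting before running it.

The most important correction is to take the division estimate from Ki67 or EdU. Touching sisters, or doublets, are likely to make up about a fifth of labelled astrocytes at all three ages, although hardly any cells divide by day 21. Separation slows along with proliferation, and some sisters apparently stay where they were born. His script would make settled clones look as though they were still growing.

We recommended this procedure.

1. Assign sisters using colour combinations with a frequency below 2% and distances below 600 µm. Adjust the distance to the spread of the rarest labels.
2. Score a doublet when sisters are closer in three dimensions than the mean nuclear diameter, about 6 µm. Calculate 100 × cells in doublets / labelled astrocytes scored for each mouse. Keep day 21, since it reveals the fraction that persists.
3. Stain the spare sections for Ki67, scoring both the whole labelled population and the doublets. Expect some negative doublets even in the first week, though a negative stain does not tell when they divided.
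4. Give the new litters EdU either 24 or 48 hours before fixation, at both day 4 and day 7, and measure distances between EdU-positive sisters. The longer delay should give wider spacing, showing movement. Day 7 should give much narrower spacing, averaging under one territory diameter, showing that movement slows.
5. Plot the cortical depths of doublets and EdU-positive pairs. They should coincide if doublets are newborn, but expect doublets at all depths and EdU-positive pairs mostly in the upper layers.

He should present the script's output as a measure of cell arrangement. The one-fifth estimate has a narrow evidence base and depends on the threshold, and stalling has been inferred without live tracking. These checks would need repeating for older mice, injured cortex or another region.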